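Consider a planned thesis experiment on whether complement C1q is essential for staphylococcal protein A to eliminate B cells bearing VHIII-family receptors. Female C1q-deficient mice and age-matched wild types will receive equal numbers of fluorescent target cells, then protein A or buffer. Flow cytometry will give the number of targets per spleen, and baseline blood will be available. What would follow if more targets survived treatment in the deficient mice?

Start with what produces a count.

1. If N cells are transferred and a fraction r is recoverable from the spleen, buffer controls yield Nr. If protein A removes a fraction D, treated mice yield Nr(1 − D). Hence D = 1 − (treated recovery / mean buffer recovery).

2. This ratio cancels baseline recovery, but leaves in everything protein A needs in order to act. That includes circulating IgG. At equal doses, mouse IgG subclasses support anything from undetectable to full depletion.

3. Write depletion as D(C1q status, antibody pool). The planned experiment compares D(present, wild-type pool) with D(absent, knockout pool). It isolates C1q only if the pools are equivalent. The second input matters: C1q-deficient mice deplete at about half the normal level, and human polyclonal IgG restores the rest.

4. Therefore, immunoassay baseline sera for total IgG, subclass composition and protein A-binding IgG. If these match, vary C1q directly, by replacement in knockouts or acute blockade in wild types.

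5. If they differ, give both genotypes a common IgG supply. Crossing genotype, supplementation and challenge makes eight groups. Supplemented mice receive 1 mg of human polyclonal IgG intraperitoneally 24 hours before transfer. Do not use monoclonal VHIII-family IgG2a, with which challenge can be swiftly fatal.

6. Four hours after transfer, administer buffer or 1 mg of endotoxin-free protein A intraperitoneally. Count splenic targets after another 72 hours. Calculate D using controls of the same genotype and supplementation, since r need not be equal across them.

7. Equal supplemented values show that full depletion can occur without C1q. They do not explain the original gap. The supplement might correct a poorer antibody pool, or it might bypass something C1q really does, so "C1q plays no role" does not follow.

The decision thus rests on the supplemented groups. If they still differ, proceed to replacement or blockade. If they agree, conclude that C1q is not required in the presence of the supplied IgG.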